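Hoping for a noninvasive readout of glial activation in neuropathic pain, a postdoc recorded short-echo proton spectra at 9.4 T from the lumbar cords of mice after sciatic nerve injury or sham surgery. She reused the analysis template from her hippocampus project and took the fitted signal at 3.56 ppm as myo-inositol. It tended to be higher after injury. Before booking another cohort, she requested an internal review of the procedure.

The template needs glycine in its basis before these numbers can be interpreted. Hippocampus contains little glycine, but mouse lumbar grey matter has roughly four times as much relative to creatine, enough that it appears to dominate at 3.56 ppm. Broad cord lines hide the overlap, and a model offered only myo-inositol is liable to overestimate it.

First, she should reprocess the data with both compounds simulated for her sequence. The fitted range should reach 4.2 ppm, taking in the myo-inositol resonance at 4.06 ppm. A true myo-inositol increase ought to appear in its other resonances too.

Second, she should run cord and hippocampal spectra with and without glycine. Smaller residuals across 3.45–3.65 ppm with glycine, clearly evident only in cord, would support the assignment.

Third, she should admit only values with Cramér-Rao bounds up to about 15%, giving the number of injured and sham mice that pass. Myo-inositol, her intended marker, may turn out to be unmeasurable in most. Its change must then be reported as undetermined.

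Fourth, any comparison of ratios must wait until creatine/water is shown to be stable across groups.

Fifth, the next cohort needs reproducible grey matter placement, as a shifting tissue mixture alters glycine content. She should use an echo time of about 14 ms and exclude spectra, old or new, whose water linewidth exceeds roughly 28 Hz.

Finally, she should add phantom measurements and several scans near 30 ms. At that echo time scalar coupling diminishes myo-inositol, while a reduced glycine signal should stay visible.

A rise at this position is more plausibly glycine in autoimmune encephalomyelitis, but that rests on limited evidence and may not extend to nerve injury. Her own checks must settle which compound changed. Either way, glial activation should be established separately with astrocyte and microglial markers.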